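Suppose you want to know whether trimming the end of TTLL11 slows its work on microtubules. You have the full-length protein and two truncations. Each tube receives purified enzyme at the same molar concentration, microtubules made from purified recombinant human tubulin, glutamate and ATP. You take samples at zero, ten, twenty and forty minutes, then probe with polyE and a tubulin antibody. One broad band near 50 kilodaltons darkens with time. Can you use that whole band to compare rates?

PolyE recognises glutamate chains whatever protein carries them, so always ask what else is in your lane. Had you loaded an extract of HEK293T cells expressing TTLL11, the answer would include an unknown substrate that travels between the two tubulin subunits. An enzyme with a weakened grip on microtubules still modifies it. You would then have to find β with its own antibody and leave the intervening band out, or you would give that enzyme too much credit.

Now, what went into our tubes? We added purified enzyme and purified recombinant tubulin. There is no cell extract to supply that other substrate, so yes, go ahead and integrate the whole band.

Use an exposure in the linear range, divide each polyE value by its tubulin value, and subtract the ratio at time zero. Plot the results against time and fit the early, straight portion. Then divide each truncation's slope by the full-length slope. If a slope is reproducibly shallower, you can conclude that the construct builds detectable chains on tubulin more slowly in this assay.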